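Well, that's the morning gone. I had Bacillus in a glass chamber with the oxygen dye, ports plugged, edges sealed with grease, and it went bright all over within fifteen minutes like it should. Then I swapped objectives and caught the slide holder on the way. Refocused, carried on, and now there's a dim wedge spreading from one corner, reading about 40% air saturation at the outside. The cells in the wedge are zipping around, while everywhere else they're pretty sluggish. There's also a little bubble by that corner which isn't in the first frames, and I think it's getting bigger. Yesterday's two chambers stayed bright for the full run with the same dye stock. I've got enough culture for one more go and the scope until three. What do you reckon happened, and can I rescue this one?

The knock almost certainly shifted the coverslip and broke the grease seal at that corner. Air is getting in and quenching the dye, and the fast swimmers confirm that the oxygen is real, since Bacillus perks up when it gets some. The growing bubble is probably air entering as liquid evaporates or the slip lifts. Your dye stock is fine.

I'd give the rescue five minutes, then make the new chamber. Save an image, dry the corner and cover it with VALAP or more grease, without pressing on the glass, which would move the liquid and could draw in more air. If the bubble stops growing and the wedge retreats over the next fifteen to twenty minutes, the seal is holding. Expect a lingering dim halo, though, because air holds about thirty times as much oxygen as the same volume of water.

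Even if it recovers, that corner has been reoxygenated, so it won't count as an uninterrupted run. The frames before the knock are good, and distant regions may be usable if their intensity and swimming speeds stayed steady. Note the time of the bump, and remember that the other objective needs its own calibration, so that 40% is only approximate unless you have one.

Keep the remaining culture shaking until you load it. Fill without bubbles, plug the ports, and tack the coverslip corners with VALAP or wax before finishing the seal, since grease alone lets it slide. Choose your objective beforehand, and lower the nosepiece first if you have to swap. Once the chamber goes bright, check all four corners and both ports for dim patches.

Allow about half an hour for assembly and oxygen depletion, plus your run time. If that won't fit before three, stay with the patched chamber and image as far from the bubble as you can.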